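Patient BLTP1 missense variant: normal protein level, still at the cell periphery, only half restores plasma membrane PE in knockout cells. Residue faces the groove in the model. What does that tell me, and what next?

It suggests a partial loss of function, plausibly from impaired lipid passage through the groove. However, peripheral localisation does not prove correct bridging, and half rescue alone does not establish pathogenicity.

1. Confirm the deficit across matched, near-endogenous expression levels, ideally by knock-in, since overexpression can mask severity. Include empty vector, a benign variant and a known pathogenic one in three independent experiments.
2. Check ER-plasma membrane contact enrichment by TIRF, and partner binding by co-immunoprecipitation. Defects here would favour faulty assembly.
3. Compare conservative, bulky and charged substitutions. A graded effect supports obstruction, and PE recovery kinetics or purified-protein transfer would test it more directly, provided tethering is measured alongside, since weaker tethering would also slow transfer.
4. Check segregation, population frequency and the second allele, because BLTP1-related Alkuraya-Kučinskas syndrome is recessive. Measure PE in patient fibroblasts if available.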